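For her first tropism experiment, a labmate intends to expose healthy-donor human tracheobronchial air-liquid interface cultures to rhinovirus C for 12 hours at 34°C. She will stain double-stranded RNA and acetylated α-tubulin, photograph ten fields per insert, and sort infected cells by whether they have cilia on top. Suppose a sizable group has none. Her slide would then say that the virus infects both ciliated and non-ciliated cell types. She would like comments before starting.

That slide would claim more than her stain can show. In this system, rhinovirus C replicates predominantly in cells with nuclear FOXJ1, which marks the ciliated lineage, and just some of them display an apical tuft. Her second "cell type" could therefore be the same lineage as the first. Nor should she relabel those cells as having lost their cilia, since some might never have grown any.

The essential change is to add a FOXJ1 antibody and let it decide lineage. She should process matched mocks alongside, replace single photographs with confocal stacks at 1 µm spacing, and use side views to connect each viral signal with its nucleus and apex. Cilia then become a separate yes-or-no entry.

Not every lab gets the same result, and the case for it is visual rather than counted, so she should compare the two entries across her infected cells. Frequent tufts on FOXJ1-negative cells would mean choosing another lineage marker. She should expect most untufted infected cells to be FOXJ1-positive, and label those "ciliated lineage, no visible tuft" on her slide.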